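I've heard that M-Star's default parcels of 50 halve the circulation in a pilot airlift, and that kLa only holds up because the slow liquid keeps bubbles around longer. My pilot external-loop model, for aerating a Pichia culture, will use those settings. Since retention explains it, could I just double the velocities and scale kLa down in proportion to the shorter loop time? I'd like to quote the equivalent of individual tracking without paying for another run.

That correction would spoil a kLa that is already close. Default parcels of 50 put it only about 5% above individual tracking, so halving it would leave it far too low. Longer retention is the probable reason for the extra interfacial area, but it is unconfirmed and supplies no proportional rule. Doubling velocity gives only a rough mean, with no corrected flow field.

The cause of the slowdown is established, so act on that. Parcel force equals single-bubble force times N^n for N bubbles, and the third-law coupling exponent n defaults to 0.5.

1. Change n to 1 before your planned run, leaving N at 50. Expect nearly exact recovery of mean velocity and a kLa a few percent low.
2. Verify time-averaged velocity and kLa separately against N = 1, using a smaller matched pair of cases if cost demands it.
3. Use any measurements from the airlift to judge how realistic the model is.

Drop the rescaling and spend your run on n = 1.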